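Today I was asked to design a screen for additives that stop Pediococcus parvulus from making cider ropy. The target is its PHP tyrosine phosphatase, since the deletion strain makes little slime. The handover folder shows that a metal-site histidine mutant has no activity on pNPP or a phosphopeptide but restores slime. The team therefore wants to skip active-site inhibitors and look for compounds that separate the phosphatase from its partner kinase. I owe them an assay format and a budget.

I must test that mutant on the phosphorylated kinase before choosing a format. The case against active-site inhibitors assumes it is dead, but such a mutant can miss small substrates and still dephosphorylate its partner. I know of little evidence on how often that happens, and a blot is much cheaper than the wrong screen.

I'll compare it with wild type and an alanine mutant of the motif III catalytic arginine, adding EDTA and no-enzyme controls. Each 50 µl reaction gets 5 µg of phosphatase, 5 µg of autophosphorylated kinase domain, and 1 mM manganese chloride at pH 8. After two hours at 37°C, I'll divide each phosphotyrosine-to-kinase ratio by the no-enzyme ratio. A mutant that holds near one goes into the deletion strain, with checks on folding, abundance, and kinase phosphorylation.

If it cannot restore slime, catalysis probably matters, and I'll budget for an activity screen with hits confirmed on the kinase. If slime returns with the kinase still hyperphosphorylated, an interaction screen becomes reasonable. The reagent order can wait until then.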